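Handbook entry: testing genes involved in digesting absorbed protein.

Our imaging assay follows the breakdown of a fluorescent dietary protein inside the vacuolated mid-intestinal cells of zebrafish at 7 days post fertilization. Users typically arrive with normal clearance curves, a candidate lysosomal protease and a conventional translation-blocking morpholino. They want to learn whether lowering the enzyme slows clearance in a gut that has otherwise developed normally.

1. Add the morpholino directly to fish water at 20 µM. These cells are strongly pinocytic, and sufficient oligo reaches its target without a carrier or gavage. Egg injection acts during development and is largely spent by assay day.
2. Start the bath on day 6, give the protein 24 hours later, and retain the oligo through the chase, because persistence after washout is unknown. Stable enzymes need about 48 hours of exposure.
3. Bathe siblings in matched control oligo to reveal nonspecific effects.
4. Identify the absorbing segment in spare larvae with fluorescein-tagged oligo. Measure enzyme abundance and cargo there, since other tissue dilutes the change. Evidence for this technique is sparse, so verify every target.
5. Subtract area times mean background from integrated density, then normalize to the starting signal, so that loading differences are not read as clearance.
6. Check specificity with another oligo and several doses, and use microsphere-labelled food to exclude altered intake or transit.
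7. Take negative results to a mutant, because knockdown is partial and residual enzyme may sustain digestion.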